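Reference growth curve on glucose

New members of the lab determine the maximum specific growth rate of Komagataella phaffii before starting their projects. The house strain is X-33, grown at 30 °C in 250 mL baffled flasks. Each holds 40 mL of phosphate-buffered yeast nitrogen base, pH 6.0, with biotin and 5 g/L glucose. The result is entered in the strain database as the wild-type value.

1. Supplement both starter and main cultures with 40 mg/L L-histidine. X-33 is sold as wild type, but its impaired His4 (C557G) slows unsupplemented growth.

2. Measure OD hourly in replicate flasks. Take the slope of ln(OD) versus time during exponential growth only, to exclude lag.

3. Include flasks at 80 mg/L to test sufficiency. Increase the dose until doubling brings no gain.

4. Enter this rate as "X-33 plus histidine", and measure Y-11430 (CBS7435) for the wild-type entry, because X-33 also carries more than 70 other mutations from its parent, GS115.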